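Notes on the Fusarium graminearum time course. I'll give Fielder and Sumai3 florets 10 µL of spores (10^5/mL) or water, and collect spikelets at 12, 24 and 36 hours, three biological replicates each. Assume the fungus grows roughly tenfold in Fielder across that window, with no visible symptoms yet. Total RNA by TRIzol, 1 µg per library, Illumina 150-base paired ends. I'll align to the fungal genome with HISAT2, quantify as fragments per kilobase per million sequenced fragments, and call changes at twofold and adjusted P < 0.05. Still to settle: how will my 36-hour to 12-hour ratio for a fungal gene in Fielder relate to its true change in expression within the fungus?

The denominator is what matters here. Each library comes from 1 µg of mixed wheat and fungal RNA, and before symptoms appear nearly all of it will be wheat. Aligning to the fungal genome selects the numerator, but dividing by all sequenced fragments leaves wheat in the denominator. A gene's value therefore reflects its share of the fungal transcripts multiplied by the fungus's share of the library.

That second factor would only need to double to reach your cutoff, and you expect roughly tenfold growth. While the fungus remains a small minority, its share should rise almost in proportion, assuming similar RNA content per unit of biomass. As a rough illustration, going from 0.1% to 1% fungal reads makes an unchanged gene look tenfold induced. A gene repressed fivefold looks twofold induced, and one repressed tenfold looks constant. Replication and adjusted P values will not remove this systematic shift, nor will the water controls.

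Sparse coverage at 12 hours is a second concern. You apply only about 1,000 spores per floret, and at that illustrative 0.1%, 30 million fragments would give just 30,000 fungal fragments across roughly 14,000 genes. Abundant transcripts would be measurable, but many others would have zero or a few counts, giving unstable ratios and apparent switching on.

Your 36-hour to 12-hour ratio will therefore be roughly ten times the true change within the fungus, and most adequately detected genes will appear upregulated. Normalize within the fungal reads instead. Align to a combined wheat and Fusarium reference, then give only the raw fungal counts to DESeq2 or edgeR, filtering out poorly covered genes. Report the fungal read fraction separately as a proxy for colonization, and check it in a pilot 12-hour library to decide how deeply to sequence.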